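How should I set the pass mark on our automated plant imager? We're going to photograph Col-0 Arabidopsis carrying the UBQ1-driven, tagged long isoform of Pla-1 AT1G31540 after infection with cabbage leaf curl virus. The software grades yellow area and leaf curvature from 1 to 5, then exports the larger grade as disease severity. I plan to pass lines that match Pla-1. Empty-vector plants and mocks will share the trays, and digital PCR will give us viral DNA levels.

**Best answer:** Export both grades, and use the infected empty-vector plants as your reference. This construct greatly reduces yellowing and lowers viral DNA about tenfold or more through two weeks, but the leaves curl nearly as much as those of controls. Your software would take a yellowing grade of 1 and a curvature grade of 3 and report only the 3. A pass mark based on Pla-1 could then reject a protected line.

Image about ten plants per independent line on days 10, 14 and 28. Give the early images particular attention, since protection from yellowing fades somewhat by four weeks, and sometimes steeply. For each date, run one Mann–Whitney test against controls for yellow area and another for curvature. Look at the mocks too, since curvature there would implicate the transgene.

Run digital PCR on young leaves and shoot tips from days 8 and 14. Express viral copies per picogram of total DNA, and calculate fold reduction as control load divided by line load. Pass the construct when independent lines carry less virus and improve on either grade.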